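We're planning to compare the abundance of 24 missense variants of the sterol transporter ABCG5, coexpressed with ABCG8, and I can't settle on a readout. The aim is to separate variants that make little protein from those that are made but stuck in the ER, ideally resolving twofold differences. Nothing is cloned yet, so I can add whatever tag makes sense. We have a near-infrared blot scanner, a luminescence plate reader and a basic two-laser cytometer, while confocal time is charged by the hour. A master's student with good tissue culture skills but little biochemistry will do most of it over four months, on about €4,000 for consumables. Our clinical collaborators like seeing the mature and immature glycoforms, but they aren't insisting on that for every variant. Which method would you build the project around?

I'd build it around near-infrared Westerns. They measure abundance and maturation in one lane, resolve twofold differences with replication, and give your collaborators their glycoforms. Twenty-four variants should fit your time and budget.

Put a small tag such as HA on ABCG5 and first confirm that tagged wild type matures only with ABCG8. Cotransfect HEK293 cells 1:1 in 12-well plates, harvest at 48 hours, warm samples at 37°C rather than boiling, and run 10 to 20 µg on 7.5% gels. Include wild type with and without ABCG8 on every gel. Three independent transfections come to roughly nine to twelve gels.

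Report total ABCG5, normalised to total protein stain and wild type, alongside the mature fraction. Keep both numbers, since retained variants are often degraded too. Cotransfected GFP will flag poor transfections.

Give the student the first month to establish the linear range and assign bands with Endo H and PNGase F while the mutants are made and sequenced. Even 37°C may aggregate some very hydrophobic transporters, so include an aliquot kept in sample buffer at room temperature on the first wild-type blot, and switch to that if it's clearer. If the glycoforms overlap, routine Endo H digestion pulls them apart.

HiBiT, read as surface and total luminescence, would be better for hundreds of variants or if the blots stay noisy, but it needs a validated extracellular loop tag because both termini are cytosolic. Surface flow has the same catch. Save confocal for a few interesting variants.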